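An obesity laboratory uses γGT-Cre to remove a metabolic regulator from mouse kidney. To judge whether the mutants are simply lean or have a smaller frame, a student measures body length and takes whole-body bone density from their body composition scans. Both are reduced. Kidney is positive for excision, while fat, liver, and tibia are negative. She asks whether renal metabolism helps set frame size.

1. Why does it matter that tibia is the only bone tested?

Both measurements include the spine, where γGT-Cre can recombine even when long bone is negative. Vertebral defects could mimic a smaller frame.

2. What should she do before crediting the kidney?

She should test spinal DNA from several mutants, look for curled tails, and radiograph both genotypes for vertebral wedging or fusion.

3. Would spinal excision settle the cause?

No. It may be harmless, and evidence linking it to deformity is thin. She should flag both measurements and compare tibias separately.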